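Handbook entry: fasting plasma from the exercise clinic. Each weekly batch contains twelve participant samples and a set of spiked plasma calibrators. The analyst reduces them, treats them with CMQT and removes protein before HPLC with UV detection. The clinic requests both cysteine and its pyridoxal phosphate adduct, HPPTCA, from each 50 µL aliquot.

Hold all acidified tubes, including calibrators, for five hours at room temperature before centrifuging.

1. After CMQT treatment, add 10 µL of 3 M perchloric acid and start timing, because HPPTCA labelling begins here.
2. Avoid ice, neutralization and reagent removal, which hinder that slow reaction. Immediate injection gives normal cysteine but little HPPTCA.
3. After the hold, spin and inject within 48 hours, while the peak is stable.
4. At setup, confirm the plateau with hourly and next-day injections, because these timings have only one laboratory behind them.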